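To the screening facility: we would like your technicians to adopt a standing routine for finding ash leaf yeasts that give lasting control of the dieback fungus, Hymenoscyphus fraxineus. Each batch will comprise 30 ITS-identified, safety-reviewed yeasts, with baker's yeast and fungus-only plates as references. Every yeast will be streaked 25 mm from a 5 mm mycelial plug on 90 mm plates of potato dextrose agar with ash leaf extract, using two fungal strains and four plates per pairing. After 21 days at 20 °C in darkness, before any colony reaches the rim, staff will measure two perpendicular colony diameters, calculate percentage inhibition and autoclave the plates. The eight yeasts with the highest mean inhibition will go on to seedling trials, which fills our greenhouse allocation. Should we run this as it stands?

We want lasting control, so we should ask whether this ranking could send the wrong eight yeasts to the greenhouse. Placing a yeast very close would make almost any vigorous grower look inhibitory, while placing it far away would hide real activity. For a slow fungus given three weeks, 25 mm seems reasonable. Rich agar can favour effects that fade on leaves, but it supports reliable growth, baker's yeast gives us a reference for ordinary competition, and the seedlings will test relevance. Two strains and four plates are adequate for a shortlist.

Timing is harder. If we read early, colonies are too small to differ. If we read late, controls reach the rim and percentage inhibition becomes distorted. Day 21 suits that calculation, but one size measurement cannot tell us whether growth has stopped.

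Even if it has, we need to know what happens once the yeast is gone. On a leaf, rain and drying may thin the yeast, and a fungus that was only held back could then resume. Dead and paused colonies can have the same diameter, and watching them longer beside the streak would not reliably separate them. A yeast that kills after the colony has expanded could even rank near the bottom. We cannot tell how common that will be in our batches, but autoclaving destroys the evidence, and the greenhouse cannot rescue a candidate we never send.

So we should amend the routine. After measuring on day 21, staff should move a 5 mm plug from the yeast-facing margin of every colony to fresh medium, including the weakest inhibitors, with matching plugs from both references. After about two weeks, once the fungus-only plugs have grown well, they should express regrowth as a percentage of those controls, separately for each strain. Any plug that carries yeast over should be flagged, since continued suppression could mimic death.

We then choose on regrowth and inhibition together, favouring yeasts that abolish or sharply reduce regrowth of at least one strain and inhibit the other. Remaining places go to other killers and the strongest reversible inhibitors. Only the seedlings can show which protect better.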